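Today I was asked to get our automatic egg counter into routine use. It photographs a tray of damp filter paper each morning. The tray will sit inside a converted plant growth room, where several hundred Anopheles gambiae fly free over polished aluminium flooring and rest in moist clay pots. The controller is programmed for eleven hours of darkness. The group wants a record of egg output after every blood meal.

Each count arises from females finding the tray at night, so my camera will miss whatever they lay elsewhere. This room amounts to a huge cage, and in full darkness they will often use the aluminium, perhaps taking it for water. I will therefore move the tray beside the pots and keep a weak lamp directed at it from dusk until morning, wired independently of the controller. I have no established brightness to follow, so I will begin with the tray barely picked out and look for floor eggs before trusting the counts.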